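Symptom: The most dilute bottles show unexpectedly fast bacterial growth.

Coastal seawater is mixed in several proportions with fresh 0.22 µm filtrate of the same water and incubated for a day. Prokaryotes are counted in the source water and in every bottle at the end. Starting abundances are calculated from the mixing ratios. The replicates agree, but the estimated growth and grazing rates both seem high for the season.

The starting abundances were calculated as though the diluent contained no cells. Fresh filtrate commonly retains about a tenth of coastal prokaryotes, depending on the membrane, and these are smaller and taxonomically different from those caught. Recalculate with N₀ = N × [D + (1 − D) × f], where N is source abundance, D is the whole-water fraction and f is the fraction passing. Start with f = 0.1, which roughly doubles N₀ in a 10% bottle and lowers both rates. That default is approximate, so count the filtrate and every starting mixture next time.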